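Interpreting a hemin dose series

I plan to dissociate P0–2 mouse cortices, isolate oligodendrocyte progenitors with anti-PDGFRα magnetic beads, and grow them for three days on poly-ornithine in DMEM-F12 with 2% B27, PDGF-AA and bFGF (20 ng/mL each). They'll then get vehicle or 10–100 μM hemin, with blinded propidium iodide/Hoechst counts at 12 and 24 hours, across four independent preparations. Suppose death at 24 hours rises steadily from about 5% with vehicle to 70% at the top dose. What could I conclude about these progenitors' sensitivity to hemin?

The natural reading is that hemin kills these oligodendrocyte progenitors in a dose-dependent way. Death of 5% with vehicle indicates healthy cultures, and a steady rise to 70% across four independent preparations, counted blind, is a large and convincing effect.

Propidium iodide and Hoechst do not identify cell type, so it is worth asking whether the dying cells could be astrocytes, microglia or meningeal cells carried through the sort. For that to explain the result, contaminants would have to make up about two-thirds of the culture, and nearly all of them would have to die while the progenitors were spared. PDGFRα selection normally gives a large majority of progenitors, and three days in serum-free medium with PDGF-AA and bFGF favours their expansion. Even if a generous 20% of the cells were something else and every one died, 50 of the remaining 80 cells in each hundred would still be dead, or roughly 63% of the progenitors. If none of the contaminants died, progenitor death would be nearer 88%. Realistic carryover can shift the percentage, but it cannot produce the response.

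The straightforward conclusion therefore holds. Cultured neonatal mouse cortical progenitors are killed by hemin in a concentration-dependent manner over the 10–100 μM range, with most losing membrane integrity by 24 hours at 100 μM in this medium. You can interpolate the concentration giving 50% death from the curve, and the 12-hour counts will show how early the injury develops.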